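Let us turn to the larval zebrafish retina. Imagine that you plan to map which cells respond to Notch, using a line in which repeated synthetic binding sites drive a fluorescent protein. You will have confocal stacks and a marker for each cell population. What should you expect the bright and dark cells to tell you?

Most people would begin by calling bright cells on and dark cells off. In young adult fly midguts, however, stem cells express Notch-dependent targets while the standard synthetic reporter stays blank. A different reporter, E(spl)mβ-lacZ, shows them faintly beside bright enteroblasts. Your fish line might also miss weak expression, though that needs testing. Examine an endogenous target or a second reporter with and without Notch function. A faint signal that disappears shows Notch dependence, without establishing the level or timing of signalling. Until you have checked, call the dark cells reporter-negative.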